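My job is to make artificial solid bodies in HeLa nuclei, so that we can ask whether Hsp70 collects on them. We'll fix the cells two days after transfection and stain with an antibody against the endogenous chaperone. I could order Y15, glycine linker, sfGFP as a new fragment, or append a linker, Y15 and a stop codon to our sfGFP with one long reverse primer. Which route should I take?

The two products have the same ingredients, and differ in whether the short sticky segment leads or trails. That looks like a matter of cloning convenience. Yet the two ends of a protein are different environments, and a small functional sequence may tolerate only one of them.

Which one is something I have to know rather than deduce. On sfGFP, Y15 assembles well in front and poorly at the extreme C-terminus, and the difference is unexplained. The primer route would thus give me little assembled material. If Hsp70 staining then looked even, I might write that the chaperone ignores these bodies, when I had given it almost nothing to find.

I'll order the fragment: start, Y15, short glycine linker, sfGFP, stop. Should I have to extend the existing clone after all, the added sequence must read linker, Y15, HA, stop. We have no use for HA as an epitope, but its presence restores assembly, and I can't count on an arbitrary tail doing so.

Colocalization also needs objects that I can resolve. A monomeric cargo can show clustering by anisotropy and still look uniform, whereas sfGFP's slight tendency to pair probably helps build puncta. So I'll keep sfGFP, tag its N-terminus, and confirm nuclear puncta against an untagged control before staining.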